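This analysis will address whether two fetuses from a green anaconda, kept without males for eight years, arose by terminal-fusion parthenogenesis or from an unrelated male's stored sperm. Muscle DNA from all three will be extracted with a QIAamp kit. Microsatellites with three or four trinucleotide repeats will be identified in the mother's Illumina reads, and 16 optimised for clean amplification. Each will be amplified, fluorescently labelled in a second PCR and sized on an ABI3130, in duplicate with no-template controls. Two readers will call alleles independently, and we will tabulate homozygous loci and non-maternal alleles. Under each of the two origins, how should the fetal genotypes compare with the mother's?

With these markers, both fetuses will probably look the same as their mother under either origin, homozygous for the same allele at all or nearly all 16 loci. That result would not distinguish parthenogenesis from stored sperm.

With informative markers, the predictions differ clearly. Terminal fusion joins the egg with its second polar body, so a fetus carries only maternal alleles and is homozygous at most loci where the mother is heterozygous, except where crossing over preserves both alleles. A sexually produced fetus receives one allele from each parent, and should show non-maternal alleles and heterozygosity at many loci.

Both predictions depend on the loci varying, and tracts of only three or four trinucleotide repeats seldom do. Microsatellite diversity comes from replication slippage, which is rare in such short tracts, and these loci are being chosen for clean amplification without any screen for polymorphism. An unrelated male would probably carry the same alleles as the mother, making his contribution invisible. Fetal homozygosity would likewise show no loss of heterozygosity if the mother was already homozygous. Duplicate reactions and independent readers will make the calls accurate, but cannot make them informative. Eight years without a male favours parthenogenesis, but matching genotypes at invariant loci would add nothing to that evidence.

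The panel should therefore be changed before the fetuses are typed. We will select longer tracts, of roughly ten or more repeats, retain those heterozygous in the mother, and type several unrelated anacondas to estimate the chance of missing a father. Alternatively, we can sequence the fetuses and compare thousands of SNPs with the mother's. Extensive loss of maternal heterozygosity with no non-maternal alleles will then support terminal fusion, whereas reproducible non-maternal alleles at multiple loci will indicate stored sperm.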